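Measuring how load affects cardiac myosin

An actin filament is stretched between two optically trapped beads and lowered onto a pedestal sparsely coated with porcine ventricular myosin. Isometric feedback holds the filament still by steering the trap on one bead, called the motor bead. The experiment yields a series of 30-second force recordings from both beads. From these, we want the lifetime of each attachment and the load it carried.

Binding lowers the covariance between the beads, but under feedback it can rebound for a few milliseconds while myosin remains attached. Even a detector requiring full recovery to the unbound level can therefore split attachments. The fragments are too short, and early ones have forces biased toward zero because their baselines are measured under load. Rejoin them before filtering or measuring anything.

1. Calculate covariance in the shortest window that separates the states, typically 8–15 ms, and fit two Gaussians per recording.
2. Find passages from the unbound mean to the bound mean and back, timing their edges at the threshold of least overlap.
3. **Merge neighbors whenever their gap is shorter than twice the window and motor-bead force does not return to baseline.** Duration alone would also merge true rebindings.
4. Discard events shorter than twice the window, and include this cutoff in rate fits.
5. Average force, omitting 2 ms at each end, and subtract the relaxed baseline after final detachment.

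The gap limit is a working rule, so vary it, compare with unmerged fits, and report the fraction merged.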